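Counting malaria cysts in mosquito guts is meant to predict how many insects will become infectious. But the parasites must still reach the salivary glands, and at high temperatures many infections never do. A count taken partway through a process includes cases that will fail later.

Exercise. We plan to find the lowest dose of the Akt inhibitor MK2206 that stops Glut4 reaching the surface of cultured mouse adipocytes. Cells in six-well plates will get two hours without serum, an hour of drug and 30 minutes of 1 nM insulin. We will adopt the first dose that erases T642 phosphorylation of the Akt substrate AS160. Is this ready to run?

Solution. The plan scores an intermediate event, which can persist when the outcome has failed. Phosphorylated AS160 corresponds to the gut cysts, and surface Glut4 to parasites in the glands. We risk rejecting effective doses and using too much drug.

MK2206 can abolish translocation while substantial T642 phosphorylation remains. The reason is unknown and laboratories' results differ, so revise the plan to test it. Express HA-Glut4-GFP, run vehicle and half-log steps from 0.01 to 10 µM, with and without insulin, and stain surface HA without permeabilizing. Take the lowest dose leaving under 10% of the insulin response, probably about 1 µM, and confirm that inhibitor-resistant Akt2-W80A restores translocation there.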